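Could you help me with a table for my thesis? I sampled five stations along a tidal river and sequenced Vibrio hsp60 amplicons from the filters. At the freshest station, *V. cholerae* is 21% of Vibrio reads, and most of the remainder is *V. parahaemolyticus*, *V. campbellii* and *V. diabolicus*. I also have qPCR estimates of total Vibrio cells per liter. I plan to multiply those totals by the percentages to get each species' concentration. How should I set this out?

Correct the percentages before multiplying, or your *V. cholerae* concentration will probably be about twice what it should be. Along with *V. vulnificus*, it tends to claim more hsp60 reads than its cell numbers warrant. Both have a copy on each chromosome, and primer binding may also favor them, so a flat division by two is unreliable.

First, make one even and a couple of uneven mixtures from counted cells of your main river species. Extract, amplify and sequence them as you did the filters, pooling reads from both gene copies.

Next, calculate e = read share / cell share for each species in the even mixture. Convert river read shares with p_i = (r_i/e_i) / Σ(r_j/e_j), varying e for any species you could not include.

Finally, see how closely the formula recovers the uneven mixtures. Multiply the corrected shares by your qPCR totals and tabulate intervals reflecting those errors.

Until then, label 21% as a read share and a probable overestimate. The twofold guide is thinly supported, and your protocol could shift even its direction.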